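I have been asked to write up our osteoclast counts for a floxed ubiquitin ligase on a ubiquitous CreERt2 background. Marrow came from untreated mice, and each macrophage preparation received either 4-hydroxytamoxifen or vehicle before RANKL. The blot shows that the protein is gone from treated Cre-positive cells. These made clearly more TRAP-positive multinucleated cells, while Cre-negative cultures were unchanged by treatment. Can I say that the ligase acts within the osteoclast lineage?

I would hesitate if the gene had been lost throughout the living mouse. Altered hormones or stroma can condition marrow before harvest, and that alone can yield extra osteoclasts in defined medium. Here, though, the donors were untreated and deletion happened in the dish, so the paired wells share one past. The Cre-negative cultures also account for the drug itself.

I can take the counts at face value. I will report the paired differences with confidence intervals, using mice as replicates, and write that they support a role within the lineage.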